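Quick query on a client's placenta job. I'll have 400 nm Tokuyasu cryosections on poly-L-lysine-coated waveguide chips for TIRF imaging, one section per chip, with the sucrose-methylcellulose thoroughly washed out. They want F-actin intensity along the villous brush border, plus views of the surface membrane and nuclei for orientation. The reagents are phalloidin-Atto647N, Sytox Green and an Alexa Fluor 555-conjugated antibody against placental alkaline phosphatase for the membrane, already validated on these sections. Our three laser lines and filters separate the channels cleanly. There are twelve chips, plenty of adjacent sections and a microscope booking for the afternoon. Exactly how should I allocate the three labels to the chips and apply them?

Since actin intensity is the only quantity being measured, I would ask whether either orientation label could disturb it. The antibody binds alkaline phosphatase on the outer face of the microvillar membrane, while phalloidin binds filaments inside, which sectioning has exposed. They do not compete for a site, and the antibody is unlikely to obstruct such a small probe. It is already validated here and needs no detergent or solvent that might extract the section.

Their dyes will sit close together, so some energy transfer from Alexa Fluor 555 to Atto647N is conceivable. That would chiefly dim the membrane image, though, and would not change actin measured by direct far-red excitation. Sytox Green can also stain cytoplasmic RNA, but a little haze will not stop you locating nuclei, and your channels separate cleanly. Its DMSO carrier, like the phalloidin solvent, is negligible at working dilution.

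The support matters because the evanescent field excites whatever adheres to it. Poly-L-lysine can hold antibody, and Atto647N is somewhat hydrophobic and sticky, but normal BSA blocking and washing address both. The sucrose-methylcellulose is gone, so it should neither bar access nor add background. Only the bottom part of each 400 nm section is illuminated, and coupling varies between chips, but those are features of waveguide imaging however you distribute the labels.

Splitting the stains across adjacent sections would therefore buy nothing, and would cost you the membrane outline on the very brush border you are measuring.

Put all three labels on all twelve chips. Block with 1% BSA in PBS for 15 minutes, then apply one shared mix of antibody at its validated dilution and phalloidin at about 150 nM, for the antibody's usual incubation, covered and humid. Rinse, add 0.5 µM Sytox Green for ten minutes, wash three times in PBS, mount and image with your standard settings. I am confident that routine co-staining suits this job.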